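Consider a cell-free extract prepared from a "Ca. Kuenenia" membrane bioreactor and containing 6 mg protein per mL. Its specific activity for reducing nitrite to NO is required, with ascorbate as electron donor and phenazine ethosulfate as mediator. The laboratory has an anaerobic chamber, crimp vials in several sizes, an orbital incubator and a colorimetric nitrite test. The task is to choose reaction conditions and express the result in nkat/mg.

The reaction should stand undisturbed beneath a large headspace. Extra gas volume raises activity, probably by drawing off inhibitory NO. The same reasoning seems to recommend shaking, yet shaking has been observed to reduce activity. Mixing may also have little to offer, since dilute extract produces NO slowly and a millimeter of liquid should release it within minutes.

Prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Dilute the extract 200-fold into this mixture, giving 30 µg/mL. Start with 0.5 mM nitrite and seal 0.3 mL portions in 20 mL vials. Incubate these and enzyme-free blanks motionless at 30 °C in the dark. Sample across two to four hours, because half an hour consumes too little nitrite to measure well.

Divide the linear, blank-corrected consumption rate in µM/s by 0.030 mg/mL to obtain nkat/mg. Crude extract should give roughly 0.7.

Support for the shaking effect is limited, and its cause is unknown. Adopt agitation only when shaken replicates outperform stationary ones, each corrected with its own blanks.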